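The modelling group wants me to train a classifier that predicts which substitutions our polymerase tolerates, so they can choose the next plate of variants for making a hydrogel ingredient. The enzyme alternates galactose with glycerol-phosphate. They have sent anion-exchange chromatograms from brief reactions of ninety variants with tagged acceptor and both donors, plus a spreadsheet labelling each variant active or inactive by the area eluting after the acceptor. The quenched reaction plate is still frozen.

Before fitting anything, I have to fix the labels. Galactose advances elution and glycerol-phosphate delays it, so products with five or more added repeats can hide in the acceptor peak. The inactive class may therefore mix dead enzymes with slow or distributive ones. My model would learn to avoid tolerated substitutions, and cross-validation against those same labels would never expose the error.

I'll mark every negative as unknown and have it rescored on a 25% polyacrylamide gel, after verifying that short standards separate from acceptor. We'll combine thawed samples with equal volumes of 2 M sucrose, put unreacted acceptor on each gel, record fluorescence if the tag allows, and stain with Alcian blue and silver. Fresh wild-type, single-donor, no-enzyme and no-acceptor reactions will supply the controls.

The label becomes active wherever there is an acceptor-dependent ladder or smear unlike the acceptor and single-transfer bands. Clear late polymer on HPLC can stand as a positive. Unclear cases stay out of training until we retest them overnight with a hundredfold excess of donors. Only then will I fit the model and propose the next plate.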